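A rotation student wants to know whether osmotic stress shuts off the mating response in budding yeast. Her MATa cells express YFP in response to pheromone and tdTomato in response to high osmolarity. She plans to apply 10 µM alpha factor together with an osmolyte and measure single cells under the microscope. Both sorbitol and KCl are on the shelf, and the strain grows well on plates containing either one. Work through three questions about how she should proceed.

Most people would first try 1 M sorbitol, reasoning that a non-ionic solute is milder.

**Question 1. Why is that a poor default here?**

Growth on sorbitol does not predict survival with pheromone added. She could lose roughly a third of her cells in two hours. She should choose 0.75 M KCl, which typically costs only several percent despite being the stronger shock.

**Question 2. How could the losses mislead her?**

Dead cells make no more YFP and can give off red fluorescence unrelated to tdTomato. They resemble cells in which stress has switched mating off, even when survivors activate both pathways.

**Question 3. What should she measure before drawing a conclusion?**

She should stain untreated, singly treated and doubly treated cultures with 0.01% methylene blue at the start, at two hours and at the end. Blue cells divided by total cells, counted over several hundred, gives the dead fraction. This matters even with KCl, as the expected losses rest on one strain background. She should exclude stained cells, report that fraction, check reporter-free cells for red signal, and follow survivors for about three hours to separate delay from suppression.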